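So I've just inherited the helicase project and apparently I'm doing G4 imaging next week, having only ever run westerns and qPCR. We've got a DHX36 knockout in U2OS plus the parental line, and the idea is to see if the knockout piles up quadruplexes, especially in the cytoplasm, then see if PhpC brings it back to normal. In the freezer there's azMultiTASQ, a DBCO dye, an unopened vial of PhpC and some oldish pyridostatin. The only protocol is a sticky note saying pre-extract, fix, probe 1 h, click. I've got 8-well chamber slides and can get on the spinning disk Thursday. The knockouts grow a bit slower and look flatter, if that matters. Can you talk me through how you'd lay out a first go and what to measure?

Make Thursday a staining pilot, with one slide per line: duplicate wells of vehicle, PhpC (20 µM) and pyridostatin (5 µM, your positive control) for about six hours, plus one no-probe and one RNase A well. Aim for 60% confluence, seeding extra knockouts.

With this protocol, PhpC alone may raise foci, mainly cytoplasmic, masking rescue. Check your parental wells for this, and judge rescue by whether the knockout's excess over parental shrinks when both get PhpC.

Pre-extraction can strip cytoplasmic RNA, so run a second pair fixed first (4% paraformaldehyde, 10 minutes, then 0.1% Triton). Try 10 to 20 µM probe for an hour, wash, then 1 µM DBCO dye for 30 minutes. Wash well and add DAPI and a whole-cell stain, keeping buffers RNase-free.

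Take z-stacks of 50 cells per well at identical settings. Measure nuclear and cytoplasmic mean intensity and foci per area, since flatter cells inflate per-cell counts. If pyridostatin does nothing, try fresh stock first.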